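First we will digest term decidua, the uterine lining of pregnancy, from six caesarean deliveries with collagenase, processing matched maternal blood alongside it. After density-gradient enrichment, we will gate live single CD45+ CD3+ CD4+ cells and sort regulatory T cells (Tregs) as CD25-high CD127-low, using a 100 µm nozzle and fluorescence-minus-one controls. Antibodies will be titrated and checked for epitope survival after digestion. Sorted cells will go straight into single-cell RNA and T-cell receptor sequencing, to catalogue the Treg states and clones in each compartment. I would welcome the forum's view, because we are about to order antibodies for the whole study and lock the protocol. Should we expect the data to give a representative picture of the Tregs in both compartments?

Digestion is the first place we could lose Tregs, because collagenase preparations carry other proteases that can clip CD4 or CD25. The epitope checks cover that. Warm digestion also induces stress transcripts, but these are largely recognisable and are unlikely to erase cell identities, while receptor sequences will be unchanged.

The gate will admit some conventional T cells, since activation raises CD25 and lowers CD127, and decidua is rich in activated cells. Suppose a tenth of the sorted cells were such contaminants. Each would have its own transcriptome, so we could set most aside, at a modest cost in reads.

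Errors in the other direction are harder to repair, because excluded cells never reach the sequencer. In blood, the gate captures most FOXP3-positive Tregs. Does it capture most of them in decidua too? Nothing in our plan tests that, since intact epitopes and clean controls say nothing about which cells lie outside the gate. Any loss tied to cell state would also recur in all six donors.

Reasoning cannot tell us which marker, if either, will fail. Experimental results suggest that some decidual Tregs carry CD127, so requiring low expression can remove their states and clones from the catalogue. CD26, which is low on Tregs and present on most conventional cells, tends to separate them better. Support is limited and varies between laboratories, and the size of the loss is unsettled.

Blood should therefore be well represented by the planned gate, while decidua may not be. Our provisional decidual sort should be CD25-high CD26-low, with CD127 recorded but not used to exclude cells. Before placing the full order, we should stain a few identically digested samples for FOXP3 and Helios, and confirm the choice by comparing each gate's recovery and purity.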